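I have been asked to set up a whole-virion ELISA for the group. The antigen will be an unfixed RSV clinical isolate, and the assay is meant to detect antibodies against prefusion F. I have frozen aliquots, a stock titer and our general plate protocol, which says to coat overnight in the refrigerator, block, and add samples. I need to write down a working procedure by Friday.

If I simply copied that protocol, I could report too little prefusion-specific antibody from plates that looked well coated. Clinical isolates often tolerate 4 °C worse than 20 °C. In a sensitive one, a refrigerated day removes much of the prefusion signal without lowering total F.

My draft will therefore specify PBS, a controlled 20 °C and one to two hours of coating, followed by immediate use. Blocked plates will stay out of the refrigerator too. I want it brief because prefusion F also fades at 20 °C.

Those conditions are unproven for virions on plastic, so I need a pilot at both temperatures, read at baseline, 12 hours, 24 hours and my intended duration. Triplicate AM22 wells will give me P, and triplicate palivizumab wells will give me T, both minus background. I will follow P/(P + T) relative to baseline and pick the best retention with enough total signal. Overnight coating goes back in only if it stays near baseline, and both antibodies go on every plate.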